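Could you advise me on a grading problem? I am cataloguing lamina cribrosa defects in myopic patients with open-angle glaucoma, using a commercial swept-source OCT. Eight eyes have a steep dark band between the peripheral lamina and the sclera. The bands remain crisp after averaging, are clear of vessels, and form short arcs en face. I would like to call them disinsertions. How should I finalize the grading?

Test whether the bands survive polarization-independent imaging first. Collagen in the sclera is birefringent and can put light into a state that conventional OCT does not register. The resulting band can have every feature you describe.

Ask the manufacturer whether your scanner has polarization-diversity detection, since being swept-source does not guarantee it. If your images are already polarization-independent, grade normally. Otherwise, acquire dense volumes of the eight eyes on a system that records both orthogonal channels, with their reference powers matched.

Use the complex signals to make a conventional-looking image, |E1 + E2|², and a polarization-independent one, |E1|² + |E2|². Identify your band in the former before switching, or a mismatched slice could pass for a vanished gap. Reject bands that fill in, and retain those that stay dark without shadowing. Check that the paired en face views agree.

Expect most to remain, although evidence on frequency is sparse. Myopia is not an established risk factor, so test all eight regardless of refraction. For any you cannot test, name the device and report a suspected defect, adding that birefringence artifact could not be excluded.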